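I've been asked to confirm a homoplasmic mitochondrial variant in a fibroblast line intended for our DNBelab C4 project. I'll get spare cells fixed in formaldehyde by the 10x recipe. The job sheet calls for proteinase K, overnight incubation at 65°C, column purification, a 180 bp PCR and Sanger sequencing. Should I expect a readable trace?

I'll be handing a polymerase material that was preserved for a different workflow, and DNA with protein bonded to it can be a poor template. That brings to mind mitochondrial ATAC on C4, where formaldehyde gives a low mtDNA share and cold methanol raises it severalfold. The suggested reason is that crosslinks get in the enzyme's way inside the droplets.

For that to happen here, the crosslinks would have to survive until amplification. My protease digests the protein, the long heating reverses the links, and the column cleans up what remains. The polymerase will meet purified DNA, with a short target present in many copies per cell.

So I expect a readable trace, with the variant as a single peak. There's no reason to request methanol-fixed cells for this job, and I'll follow the sheet as written.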